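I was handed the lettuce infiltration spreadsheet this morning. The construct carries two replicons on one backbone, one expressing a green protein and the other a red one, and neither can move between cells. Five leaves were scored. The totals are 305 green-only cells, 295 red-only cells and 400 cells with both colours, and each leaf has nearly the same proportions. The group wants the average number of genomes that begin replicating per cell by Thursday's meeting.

My first thought is the standard conversion from the double-positive fraction, λ = 4 artanh(f). When would that mislead me? It needs the colours to supply equal shares of founders, which a common backbone does not guarantee. If one colour founded less often, doubles would become rarer and I would report too few founders. I would also see one single-colour class clearly outnumbering the other.

Here those classes are 305 and 295, and the balance holds leaf by leaf, so pooling is not hiding opposite skews. The shares are effectively equal, and I can use the standard conversion.

With f = 400/1,000 = 0.40, I get λ of about 1.7. That mean includes cells with no founder, so I will also give the mean per fluorescent cell, λ/(1 − exp(−λ)), which is about 2.1.

I still need an interval, which I will get by resampling whole leaves. My slide will say that these are averages of detectable lineages, assuming independent, Poisson-distributed founders, and that individual cells can have more.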